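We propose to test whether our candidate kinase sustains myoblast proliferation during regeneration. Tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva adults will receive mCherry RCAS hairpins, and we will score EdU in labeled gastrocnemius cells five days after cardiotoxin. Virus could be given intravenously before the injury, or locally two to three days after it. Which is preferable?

Review: The second option relies on a disturbance to make cells receptive. That misleads when the disturbance erases the state under study, as injury does in work on quiescence. There, repeated tail-vein doses of concentrated RCAS can label enough cells in intact muscle to score a knockdown, although success is uneven across labs and needs checking locally.

This proposal, however, concerns proliferation during repair. Injury creates the state of interest, and earlier knockdown could confuse defective activation with defective proliferation. Take the conventional route: injure, inject targeting or scrambled virus two to three days later while myoblasts are dividing, and compare EdU among the labeled cells.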